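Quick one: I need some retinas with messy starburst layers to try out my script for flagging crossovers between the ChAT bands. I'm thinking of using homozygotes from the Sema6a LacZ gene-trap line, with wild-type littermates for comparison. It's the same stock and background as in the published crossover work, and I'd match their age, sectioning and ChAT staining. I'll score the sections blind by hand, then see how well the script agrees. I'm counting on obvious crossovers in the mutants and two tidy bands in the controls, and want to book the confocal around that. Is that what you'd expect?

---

The expectation rests on the role of Sema6A and its receptor PlexA2 in separating ON and OFF starburst processes into two layers. When that signalling is lost, separation is incomplete and ChAT-positive processes bridge the bands. What matters is whether anything in this experiment departs from the conditions under which that phenotype appears.

A gene trap can leave some normal transcript, and its effects can vary with genetic background. That would be a concern if a phenotype from a different allele were being assumed for this one, but these are homozygotes of the same stock and background. Age could matter because the bands separate during early postnatal development, and oblique or thick sections can make distinct layers appear to merge. Matching the age, sectioning and staining makes those risks small.

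The reporter is unlikely to confuse the picture, since the readout is ChAT staining and does not depend on LacZ. Starburst cells should still be present and express ChAT in the mutants, so their misplaced processes should be visible. Wild-type littermates provide the appropriate comparison and should have two well-separated bands.

Crossovers are local, so some stretches of mutant retina may look fairly orderly. That does not undermine the test, because the script will be compared with blind hand scores of the actual sections, and those stretches supply useful negative examples within the same tissue.

Yes, clear crossovers in the homozygotes and two tidy bands in the controls are very likely, and it is reasonable to book the confocal on that basis.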